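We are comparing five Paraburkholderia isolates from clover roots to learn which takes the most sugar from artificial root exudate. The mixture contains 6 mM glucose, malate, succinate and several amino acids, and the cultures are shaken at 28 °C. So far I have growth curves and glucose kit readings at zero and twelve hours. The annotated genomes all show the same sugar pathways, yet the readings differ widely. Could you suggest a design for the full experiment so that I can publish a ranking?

Your ranking needs a second measurement, gluconate. Bacteria in this group may convert glucose into this six-carbon acid and leave it in the medium, where your kit misses it. Your apparent winner could simply be the quickest converter.

The genomes cannot settle this. In the related Burkholderia, cultures with no assigned glucose dehydrogenase can build up gluconate amounting to anywhere from about a third to nearly all of the starting glucose, drawing it down once glucose is scarce. Even colony variants differ. How well those amounts carry over to other organisms and media is unknown, so test all five isolates.

First, grow replicate cultures and keep some sterile exudate as the baseline. Filter samples from early growth through stationary phase, adding time points wherever an isolate's glucose is running low. Their gluconate peaks may come at different hours.

Next, determine glucose and gluconate in the same filtrates, and look for 2-ketogluconate. Proton NMR with an internal standard suits your mixture because it can also follow the organic acids and amino acids.

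Then total glucose, gluconate and any 2-ketogluconate in mM. Subtract this total from the baseline total and multiply by six to get mmol/L of sugar carbon consumed. Rank on that value at matched times. Suppose one isolate left no glucose and 5 mM gluconate, while another left 3 mM glucose and no gluconate. The kit would favor the first, but their carbon consumption would be 6 and 18 mmol/L respectively.

After that, graph the separate compounds and the total against growth. Accept a decline only when it exceeds replicate variation, and call the sugar exhausted only when the total is gone.

Last, ask whether the carbon removed can account for the biomass, allowing for respiration and secreted products. Include malate, succinate and amino acids, which could support early growth with almost no sugar consumption.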